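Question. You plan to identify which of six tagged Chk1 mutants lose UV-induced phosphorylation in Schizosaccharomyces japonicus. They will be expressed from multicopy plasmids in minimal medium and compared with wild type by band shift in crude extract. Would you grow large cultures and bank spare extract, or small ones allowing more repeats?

Model answer. Absence will be judged with a test proven only on a full response, and partial responses can fall beneath such a test's floor. In the fly gut, the standard Notch reporter similarly marks strongly signalling cells and leaves weakly signalling stem cells dark.

In the related S. pombe, multicopy expression shrinks the shifted fraction of Chk1, and a phosphorylated mutant can lack a visible shift although wild type has one. That is grounds to suspect false negatives here, which repeats would not expose.

Grow large cultures. Immunoprecipitate each apparent negative, starting from about 10 mg of extract. Blot for the tag and for the phosphorylated site corresponding to S345, validating that antibody with wild type and a nonphosphorylatable mutant. A reproducible induced band would overturn the negative, while a blank counts only if recovery matches wild type.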